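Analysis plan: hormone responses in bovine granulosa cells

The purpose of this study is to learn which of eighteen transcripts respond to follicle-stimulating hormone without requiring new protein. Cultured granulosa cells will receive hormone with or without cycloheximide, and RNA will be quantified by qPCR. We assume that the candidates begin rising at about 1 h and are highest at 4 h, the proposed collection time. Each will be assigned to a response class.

The proposed collection falls three hours after induction begins, leaving time for an initial block to disappear. In endothelin-stimulated neonatal rat heart myocytes, cycloheximide partly inhibits some transcripts at 1 h yet makes no clear difference at 2 h. Whether granulosa cells behave similarly is unsettled, so we will regard resistance at 4 h alone as inconclusive.

We will collect untreated, hormone-only, drug-only and combined cultures at both 1 and 4 h, from three independent preparations. At each time, inhibition will be the percentage of the hormone-induced rise over untreated cells that is lost in the combined culture.

Transcripts induced more than twice as strongly by drug alone as by hormone will be assigned first, as immediate early, because they rise without new protein. Among the remainder, working cutoffs will be 20–80% inhibition for probable second phase and over 80%, without a drug-only effect, for second phase. Early inhibition will count even if it has vanished by 4 h. We will report the rest as immediate early only where inhibition is below 20% at both collections.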